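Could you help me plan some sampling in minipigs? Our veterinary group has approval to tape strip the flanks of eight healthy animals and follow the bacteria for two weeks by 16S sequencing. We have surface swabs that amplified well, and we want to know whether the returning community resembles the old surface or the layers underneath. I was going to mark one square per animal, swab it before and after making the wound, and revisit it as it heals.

Choose the depth of your reference separately from the depth of your injury. Skin bacteria live mainly in the outer layers, so a fresh wound may yield little except contaminants. Every later sample would then look misleadingly far from baseline.

On the human upper buttock, bacterial DNA is undetectable by about 15 strips, so about 10 serves for the deep baseline and 15 for the wound. Even in people, the evidence is limited and labs disagree, so you must establish your own counts for pigs.

1. Run a pilot with your tape and pressure. Measure 16S load by qPCR on separate squares after 0, 5, 10 and 15 strips, extending the series if needed. The deepest level reliably above blanks is your reference, and the wound should go beyond it.
2. On day 0, mark three squares of about 2 cm² on one flank. Leave one intact, strip one halfway to the reference depth, and strip one fully to it.
3. Immediately swab each once, using a moistened swab and about 50 firm strokes. Separate squares guard against a swab removing bacteria or mixing layers.
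4. On the other flank, make four wounds without swabbing beforehand, provided your approval covers this layout. Sample a different one on days 1, 3, 7 and 14, along with intact skin to estimate drift.
5. Process air-exposed swabs alongside the samples, and confirm that every baseline exceeds them. If low yields require pre-amplification, check that it preserves composition.
6. Calculate weighted UniFrac from each follow-up to the same animal's surface and deep baselines, and report both curves.

You need both because recovering human skin tends to resemble the surface at first and the deeper layers by two weeks. Whether pigs behave similarly is something your experiment will have to establish.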